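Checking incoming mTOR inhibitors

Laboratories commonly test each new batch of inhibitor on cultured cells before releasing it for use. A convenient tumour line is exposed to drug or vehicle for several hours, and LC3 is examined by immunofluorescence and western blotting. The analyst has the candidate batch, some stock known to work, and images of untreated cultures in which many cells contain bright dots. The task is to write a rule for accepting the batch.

Find out which way active drug moves LC3 before writing the rule. The steady level of LC3-II is roughly its formation rate divided by its clearance rate constant. When basal autophagy is high, an inhibitor can accelerate clearance more than formation, so puncta and band fade within hours. Demanding a rise would then reject good drug.

1. Treat cells with the trusted stock at the intended dose and time, and record the direction of change. Keep the medium and subconfluent density constant.
2. For each batch, compare vehicle, drug, 40 µM chloroquine, and drug plus chloroquine. Monitor viability, since the combination can kill cells by 18 hours.
3. Score at least 200 methanol-fixed cells per condition, reporting the percentage with more than 20 puncta.
4. Blot for LC3-II relative to actin and phospho-S6 relative to total S6. Judge phosphorylation without chloroquine, which can partly restore it.
5. Set limits from treated-to-vehicle ratios in at least three independent reference runs. No universal size of decrease is established.

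Where the reference lowers LC3, accept a batch when both the punctate fraction and LC3-II fall below vehicle and within the reference range, chloroquine prevents the fall, and phospho-S6 is lost. If LC3 is unchanged or increased, quarantine the batch and retest. The run is invalid if the reference fails or chloroquine alone causes no accumulation.

The chloroquine conditions matter because reduced formation or cell loss can also lower the signal. To test whether formation has increased, compare LC3-II with drug plus chloroquine against chloroquine alone. Use the blot, because the punctate percentage saturates.

Evidence for the fall is limited to one line at a high dose. Low basal autophagy, other doses or earlier sampling may give a rise, so the first step is essential. Finally, passing at a saturating dose shows activity only. Potency requires a dilution series with a phosphorylation readout.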